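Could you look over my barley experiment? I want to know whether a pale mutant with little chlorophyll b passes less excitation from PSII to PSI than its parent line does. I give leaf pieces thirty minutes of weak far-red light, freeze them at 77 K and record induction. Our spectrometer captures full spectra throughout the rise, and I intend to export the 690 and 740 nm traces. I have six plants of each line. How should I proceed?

Export the whole spectra. Your 740 nm trace includes light emitted directly by PSII, which looks like spillover and may differ between your lines. Switching to 780 nm would not cure this, since PSII's smooth tail persists as PSI emission dies away.

First, keep your pretreatment and plot R = Fv/Fm from 730 to 780 nm for every plant. Place each line's PSI channel at its own minimum. Expect about 750 nm for the parent, but do not assume that position carries over to an antenna mutant.

Next, estimate the leftover PSII share. Use each Fm spectrum to set γ(λ) = (a + bλ)/Fm(λ), then adjust a, b and the pure PSI ratio RI until γR690 + (1 − γ)RI best matches R. The curve should capture the dip, with RI beneath every point and 0 ≤ γ ≤ R/R690. Refit with a slightly curved, declining tail.

Finally, compare the spillover fractions, S = (R/R690 − γ)/(1 − γ). Show whether the genotype difference survives both tail shapes and varying each line's γ between 0 and 0.20.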